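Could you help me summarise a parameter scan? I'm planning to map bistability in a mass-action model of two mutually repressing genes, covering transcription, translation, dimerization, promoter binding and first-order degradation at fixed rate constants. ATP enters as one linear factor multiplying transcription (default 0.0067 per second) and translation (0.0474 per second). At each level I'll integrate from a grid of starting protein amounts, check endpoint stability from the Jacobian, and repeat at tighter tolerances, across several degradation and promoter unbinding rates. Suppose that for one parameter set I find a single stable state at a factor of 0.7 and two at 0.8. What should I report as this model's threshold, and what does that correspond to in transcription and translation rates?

The direct reading is that bistability begins at an ATP factor between 0.7 and 0.8 for this parameter set. That corresponds to transcription between about 0.0047 and 0.0054 per second, and translation between about 0.033 and 0.038 per second. Because both are scaled, their product is 49% to 64% of its default.

You might wonder whether scaling both rates equally, while leaving degradation independent of ATP, produces the threshold artificially. A different coupling could move it, which would matter if you were predicting an ATP concentration in real cells. Here you are reporting a property of a defined model, in which that coupling is a stated assumption. Your starting grid, Jacobian checks and tighter tolerances address whether the transition is numerically real.

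The straightforward reading holds. Report that, with ATP scaling transcription and translation linearly and degradation held fixed, the model changes from one stable state to two between factors of 0.7 and 0.8. Give the rate ranges above and the degradation and unbinding constants for that set.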